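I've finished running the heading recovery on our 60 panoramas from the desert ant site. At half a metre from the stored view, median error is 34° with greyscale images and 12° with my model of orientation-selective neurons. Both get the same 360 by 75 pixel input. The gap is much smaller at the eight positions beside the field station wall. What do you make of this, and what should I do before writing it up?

My best bet is that bright sky is handicapping your greyscale baseline. Sky against vegetation can dominate the pixel difference, so the match aligns nearby silhouettes, which shift most with displacement. Oriented filters turn uniform sky into zeros, so your model gets sky removal for free. The wall may help pixels by hiding sky. Check whether the gap closes there because pixels improve or because your model worsens, which would suggest parallax from the wall.

Before writing, I would do the following:

1. Set sky pixels to zero in stored and test views, keeping other intensities. Check that the mask spares bright ground and that zeroing reduces contrast with the terrain, as it may not over pale sand. Report this baseline alongside raw greyscale.
2. Also try local contrast normalisation, a difference of Gaussians filter and skyline height alone. If any baseline reaches about 12°, orientation selectivity isn't needed to explain the gain.
3. Blur and downsample the pixels to match your model's pooling, since equal input doesn't mean equal effective resolution.
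4. Plot paired errors and inspect the difference curves for the worst cases, to distinguish broad minima from false matches. Report the fraction beyond 45°, with chance median error being 90°.
5. Mask the ground and wall in turn to locate the useful information.
6. Bootstrap the paired difference by spatial cluster, since neighbouring panoramas aren't independent. If you tuned the model on these images, confirm it on fresh ones.

Start with the first three, because they decide what you can claim. Present the wall result as exploratory, as eight positions beside one wall amount to one example.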